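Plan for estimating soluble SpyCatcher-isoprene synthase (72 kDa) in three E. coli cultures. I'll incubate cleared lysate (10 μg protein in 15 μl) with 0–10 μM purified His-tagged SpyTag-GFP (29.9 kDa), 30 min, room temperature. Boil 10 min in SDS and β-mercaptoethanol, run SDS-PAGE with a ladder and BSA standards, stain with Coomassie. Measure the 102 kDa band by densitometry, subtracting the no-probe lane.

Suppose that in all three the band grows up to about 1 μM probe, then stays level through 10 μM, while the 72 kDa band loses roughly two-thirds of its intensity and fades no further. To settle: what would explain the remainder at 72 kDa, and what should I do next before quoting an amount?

Consider what a fusion molecule meets during your 30 minutes. If its SpyCatcher is folded and accessible, it captures a tag with a half-time of roughly ten minutes at 1 μM probe and one minute at 10 μM, assuming the original pair. The isopeptide bond then survives boiling and reduction. Slow reaction or insufficient probe therefore cannot explain a remainder that ignores tenfold more probe. The bend near 1 μM may be partly kinetic, though, so don't read it as the enzyme concentration.

A molecule whose SpyCatcher misfolded, or became buried in a small aggregate during lysis, could survive clearing, never react, and run at 72 kDa. If that explained the whole remainder, your estimate would be a third too low. However, SpyCatcher generally folds robustly, and host proteins such as DnaK and HtpG run here and increase under expression stress. Your titration suggests at most roughly 15 pmol, or 1 μg, of reactive fusion, so the remainder is about 0.5 μg or less. Host proteins could plausibly supply a few tenths of a microgram.

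The probe, meanwhile, has no covalent partner among E. coli proteins. Impurities or aggregates near 100 kDa would escape your no-probe subtraction, but their signal should rise between 1 and 10 μM. Your flat plateau, together with the loss at 72 kDa, makes that contribution negligible.

The remainder is most likely co-migrating host protein. Before quoting a total, run identically induced empty-vector lysate at equal loading, with and without probe. A matching 72 kDa band would support essentially complete capture. If it is weaker, immunoblot for the synthase after saturating probe to distinguish unreacted fusion from induced chaperones. Then convert the plateau band to mass against BSA and multiply by 72/102 to remove the probe's share. If unreacted fusion remains, quote that figure as SpyTag-reactive enzyme, a lower bound on the soluble total.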